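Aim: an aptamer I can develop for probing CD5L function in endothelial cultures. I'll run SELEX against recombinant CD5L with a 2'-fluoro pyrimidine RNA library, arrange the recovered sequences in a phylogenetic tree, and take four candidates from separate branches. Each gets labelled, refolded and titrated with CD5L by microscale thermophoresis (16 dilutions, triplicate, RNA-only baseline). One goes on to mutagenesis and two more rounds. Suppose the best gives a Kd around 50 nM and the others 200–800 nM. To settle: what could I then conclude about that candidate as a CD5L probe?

Let's follow what the RNA actually meets. SELEX rewards anything that gets it recovered, including binding to a purification tag, a contaminant, beads or a filter, and no counter-selection is described. Thermophoresis in solution largely excludes pure bead or filter binders. However, a tag binder or generally protein-sticky RNA could pass both steps, because we use the same recombinant material twice. The 2'-fluoro groups resist nucleases but can also favour nonspecific protein contacts.

Could that account for 50 nM? Simple charge attraction is less likely, since CD5L isn't strongly basic, but selected tag binders and cross-reactive RNAs can reach that range. Separate branches show only sequence diversity, and the four- to sixteenfold lead compares RNAs against one protein. The RNA-only baseline tells us nothing about other proteins. In 10% serum, albumin is at roughly 40 µM, so even a thousandfold weaker interaction could occupy much of our free probe.

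Next comes the measurement. The dye can alter folding or add a hydrophobic contact, refolding sets a magnesium-dependent mixture of structures, and tubes and capillaries can adsorb dilute protein. With clean capillary scans and steady fluorescence, these are more likely to shift the Kd than invent the curve.

Finally, binding needn't block anything. Our RNA may occupy an irrelevant surface, or one hidden when native CD5L associates with IgM.

We can therefore conclude that this is the tightest of four binders to that preparation, with an apparent Kd near 50 nM in that buffer. We cannot yet call it a specific or functional CD5L probe, and further rounds could strengthen the wrong interaction. Before mutagenesis, we should titrate it against untagged CD5L, an unrelated protein carrying any tag used, albumin and a related scavenger-receptor protein, and compete with unlabelled aptamer versus scrambled RNA. Then we add counter-selection, check capture of native CD5L from medium, and require any cellular effect to disappear when CD5L is absent.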